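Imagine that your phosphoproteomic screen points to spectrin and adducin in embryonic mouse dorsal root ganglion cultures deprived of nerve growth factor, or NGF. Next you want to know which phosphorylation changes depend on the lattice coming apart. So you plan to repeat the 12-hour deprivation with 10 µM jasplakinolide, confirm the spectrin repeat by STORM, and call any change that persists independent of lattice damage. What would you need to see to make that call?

You'd need to know how much axon still carries spectrin. Deprivation alone disorders the lattice in these cells without reducing coverage. The drug preserves the repeat, but occasional stretches lose spectrin staining, and your lysate includes those stretches too.

So pick distal axons in sister cultures by tubulin alone. Divide spectrin-positive length by total length, and score periodicity separately. Do that for drug and vehicle, with and without NGF. If coverage falls, you haven't excluded lattice damage. Label those hits as persisting despite preserved local order, and prioritize them on that basis.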